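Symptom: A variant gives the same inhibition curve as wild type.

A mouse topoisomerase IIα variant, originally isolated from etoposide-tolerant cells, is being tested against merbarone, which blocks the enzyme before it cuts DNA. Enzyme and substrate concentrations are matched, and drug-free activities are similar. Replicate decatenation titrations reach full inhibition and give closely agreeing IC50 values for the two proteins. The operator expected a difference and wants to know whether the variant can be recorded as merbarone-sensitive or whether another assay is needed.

Assessment: The result can be read at face value. An unchanged IC50 is insufficient when the test drug is a poison, which acts by stabilising enzyme-DNA cleavage complexes. In that setting, a variant may retain normal half-maximal concentrations yet form very few complexes, and the baseline-subtracted cleavage plateaus must be compared.

Here the compound prevents the cut from being made. Merbarone is being assessed as a catalytic inhibitor, and loss of decatenation directly measures the effect of interest. A cleavage plateau is not a criterion for sensitivity to it. The variant's origin does not alter this, because tolerance of etoposide need not extend to a compound with a different mechanism.

Action: Fit the decatenation curves as usual, expressing activity relative to each enzyme's drug-free control. Calculate IC50(variant)/IC50(wild type) and give its uncertainty from the replicates. With a ratio near one, comparable starting activities and full inhibition of both proteins, record the variant as biochemically sensitive to merbarone. No cleavage titration is needed. Limit the entry to the compound that was tested.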